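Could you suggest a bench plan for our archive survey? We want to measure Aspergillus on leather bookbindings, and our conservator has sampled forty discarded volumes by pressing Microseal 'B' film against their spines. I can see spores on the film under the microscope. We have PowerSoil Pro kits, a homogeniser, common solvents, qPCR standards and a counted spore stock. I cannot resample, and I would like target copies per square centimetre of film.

Put the film itself into the bead tube. You might be tempted to wash the spores off with ethanol or acetone and extract what remains after evaporation, but that can leave nothing amplifiable. With the film in the tube, you should get roughly the yield of spores pipetted straight in.

Support for this is limited and does not extend to leather dust, so start with spare film.

1. Dry a tenfold series of 100 to 100,000 spores onto replicate pieces overnight. Prepare matching aliquots without film, along with clean film and reagent blanks.
2. Use pieces measuring 3 × 1 cm. Curl each until only its edges meet, leaving the sticky face accessible to beads.
3. Add each to a PowerSoil Pro bead tube with 800 µL of lysis buffer.
4. Run three 45-second cycles at 4.5 m/s with 15-second pauses. Cool on ice, repeat the set and cool again.
5. Look inside. Your film should hold together, but an adhesive that breaks into clumps, as carbon tape's does, can cost you the whole signal.
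6. Complete the kit procedure, eluting in about 36 µL.
7. Fit your standards to Cq = m × log10(copies) + b, and check efficiency as 10^(−1/m) − 1. Total copies are 10^((Cq − b)/m) × elution volume / template volume.
8. Divide copies from spiked film by copies from the matching aliquot. You want a ratio near one. The lowest load that amplifies consistently is your working detection limit.

Once that works, process the book samples identically and divide total copies by 3 cm². Take several pieces per lift where possible, since coverage may be uneven. Also spike a portion of one book extract with standard DNA to check whether anything from the leather inhibits the reaction.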